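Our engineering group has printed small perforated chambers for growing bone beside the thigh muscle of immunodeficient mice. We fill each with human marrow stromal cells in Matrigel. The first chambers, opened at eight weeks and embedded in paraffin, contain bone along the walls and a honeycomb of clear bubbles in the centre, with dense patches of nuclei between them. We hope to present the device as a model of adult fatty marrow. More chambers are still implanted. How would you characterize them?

A fat cell emptied by solvents and a pocket of leftover Matrigel can look the same in a paraffin section. Putting the gel inside a chamber does not change this, so your honeycomb could be all fat, partly fat or free of fat. I would proceed in this order.

1. Divide the next chambers' contents before embedding anything. Keep one piece for cryosections, one fresh for cytometry, and one for paraffin.

2. Settle the bubbles, since your claim depends most on them. Perilipin staining can start today on the existing blocks. Oil Red O needs the cryosections, as it would be negative on paraffin even with real fat. Take a fat pad through identical handling, including any decalcification, so you can trust a negative.

3. Accept bubbles as adipocytes when perilipin outlines them and the lipid stain agrees. If both are negative, report non-adipocytic spaces that probably represent gel. That explanation is indirect and has not been established for your device, so see whether a chamber holding only gel develops them too. Leave unstained bubbles unnamed.

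4. Examine the dense patches, which could be a reaction to the implant. Compare them with the same strain's own marrow for developing blood lineages, megakaryocytes and sinusoids with red cells. Add endomucin for vessels and CXCL12 for stroma.

5. Analyse fresh cells for the mouse lineage-negative, Sca-1-positive, c-Kit-positive population, adding CD34 and CD16/32 to separate myeloid and erythroid progenitors. Collect plenty of events because these cells are scarce. If you can, open chambers at several ages to see whether progenitors outlast the neutrophil and macrophage response.

6. Only then assign species. Combine a human-specific marker with osteopontin, with perilipin if fat is present, and with collagen II in early samples. Use mouse-specific CD45 for blood cells.

If both the bubbles and the patches pass, you can describe marrow-like tissue containing adipocytes. Calling it a working stem cell niche would take long-term reconstitution assays. If fat is missing, your cells may still make it under other conditions.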